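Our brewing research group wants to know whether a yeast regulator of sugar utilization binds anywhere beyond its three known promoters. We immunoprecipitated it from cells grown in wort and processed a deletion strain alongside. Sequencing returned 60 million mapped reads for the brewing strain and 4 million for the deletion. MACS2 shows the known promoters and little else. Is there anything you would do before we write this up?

Sixty million reads against four million is a fifteenfold gap. For a regulator with few targets, MACS2 can miss about half the sites across such a gap, because scaling the signal down does not behave like sampling fewer reads. This is known from just one factor with older software, so test it in your yeast.

From the BAM that still contains duplicates, extract five sets of 4.8 million reads using `samtools view -b -s 1.08`, raising the integer for each. Run them against the deletion at q = 0.05. If they repeatedly reveal extra peaks, retire your original list.

Next, see whether anything remains below the cutoff. Find the fragment length, L, by cross-correlation, and repeat those runs with `-p 0.001 --scale-to large --nomodel --extsize L`. Filter every pairing by irreproducible discovery rate at 0.01. The consistent survivors should match the default subset peaks. If they don't, explore other depths.

Before writing, inspect other sugar utilization promoters, report faint signals separately, and confirm sites by ChIP-qPCR on new cultures of both strains.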